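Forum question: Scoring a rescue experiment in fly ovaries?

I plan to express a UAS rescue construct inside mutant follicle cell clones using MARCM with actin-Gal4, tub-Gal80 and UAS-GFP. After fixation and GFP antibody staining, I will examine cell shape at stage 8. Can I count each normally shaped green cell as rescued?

Best answer: Stage 8 with actin-Gal4/tub-Gal80 stands out. Certain such stocks show apparently leaky GFP from stage 6, so a "rescued" cell might never have been mutant.

Test yours using identically treated flies lacking only FLP, with Gal80 copy number unchanged. Trust stage 8 GFP if those stay dark while experimental flies have clones.

If they don't, identify clones through nuclear RFP loss. Injury also removes RFP and other staining, so use needles gently, fix before any pipetting, and assess rescue only in patches screened for damage and accompanied by twin spots.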